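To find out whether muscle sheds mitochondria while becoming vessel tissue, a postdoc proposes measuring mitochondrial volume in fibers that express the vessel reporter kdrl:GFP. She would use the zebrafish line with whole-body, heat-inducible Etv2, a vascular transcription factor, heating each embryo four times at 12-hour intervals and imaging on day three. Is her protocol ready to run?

Cut the heating to one 30-minute shock at 38.5°C, given 24 hours after fertilization, with recovery at 28.5°C. In these embryos, that produces reporter-positive fibers, while her four-shock series leaves none in which to measure mitochondria. The reason for the loss is unresolved.

Some human cultures do become early vessel cells under days of uninterrupted ETV2, so any follow-up in culture should compare brief and prolonged induction, with and without withdrawal. For the fish, she should proceed with the single shock.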